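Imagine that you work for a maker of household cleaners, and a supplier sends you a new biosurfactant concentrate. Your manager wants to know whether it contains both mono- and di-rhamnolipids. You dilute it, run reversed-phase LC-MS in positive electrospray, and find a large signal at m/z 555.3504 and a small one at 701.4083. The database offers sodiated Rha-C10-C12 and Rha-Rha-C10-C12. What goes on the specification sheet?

Before you write anything, plot both ions against time. On C18, a real di-rhamnolipid normally comes off ahead of its one-sugar partner. Two separate peaks let you count two compounds.

But suppose the small trace rises and falls exactly with the large one. Many of you will say that the heavy ion is the parent and the light one its fragment. That could erase the main ingredient! Electrospray can apparently attach a rhamnose as well as remove one, and the resulting ion has just the formula your database expects.

So your provisional answer is the mono-rhamnolipid. The evidence for attachment is slim, and intensity alone proves nothing, so test it. Run standards of both classes to compare retention and confirm that your gradient separates them. Then look at the pure mono-rhamnolipid, injected at about your sample's concentration. Does the heavier ion appear under its peak? If so, your source can make it.

On the sheet, enter Rha-C10-C12, putative until a matching standard or NMR confirms it, and note its companion as a probable source artifact.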